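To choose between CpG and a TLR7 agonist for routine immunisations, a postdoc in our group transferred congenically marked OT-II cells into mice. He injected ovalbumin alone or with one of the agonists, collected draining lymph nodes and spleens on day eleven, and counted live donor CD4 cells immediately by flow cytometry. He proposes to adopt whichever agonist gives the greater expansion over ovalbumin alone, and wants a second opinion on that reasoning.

Rank the agonists by donor cell expansion, as proposed. Divide each mouse's absolute count by the ovalbumin-only group mean, and compare groups with mice as replicates.

Simple rankings become unreliable when these agonists sit in GM-CSF dendritic cell co-cultures, where nitric oxide and prostaglandin E2 mask stimulation unless both are blocked. His cells expanded in animals and were counted without culture, so that distortion cannot arise. Any suppression within the mouse is part of the adjuvant's real performance. Day eleven is a suitable time, and no inhibitor groups are needed.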